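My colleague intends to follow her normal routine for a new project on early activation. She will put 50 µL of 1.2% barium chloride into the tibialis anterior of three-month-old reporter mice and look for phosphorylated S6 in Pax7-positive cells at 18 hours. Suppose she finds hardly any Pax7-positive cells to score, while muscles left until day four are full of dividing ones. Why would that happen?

That pattern is expected with this injection. A 50 µL injection heavily depletes detectable satellite cells at 18 hours, leaving far fewer than 10 µL does. By day four, proliferation is similar after either, which conceals the earlier difference.

Death is the likely fate of the missing cells, though Pax7 staining would also overlook any that survive without the marker. The additional loss could reflect the fluid volume or the fivefold greater amount of barium, and the two have not been told apart.

My main recommendation is to switch to 10 µL of 1.2% barium chloride in sterile demineralised water. That preserves more cells under either explanation, although she should still expect only about half the uninjured count.

She should inspect several levels of each muscle and tally damaged and spared areas independently, because cells in missed patches may not be activated. Patchy coverage calls for adjusting the needle before the volume. I would approve the plan at 10 µL, with uninjured controls and absolute counts accompanying the phospho-S6 percentage among remaining cells.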